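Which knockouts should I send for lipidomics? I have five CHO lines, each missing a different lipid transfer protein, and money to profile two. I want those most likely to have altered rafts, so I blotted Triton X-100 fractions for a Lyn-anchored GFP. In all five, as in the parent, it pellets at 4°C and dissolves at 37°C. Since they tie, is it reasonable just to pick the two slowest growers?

Best answer: Hold the shipment, because that tie may come from the assay. Cold Triton leaves even loosely associated reporter in the pellet, and warm Triton frees even tightly associated reporter. Quite different lines can therefore match at both ends. Rank them at a temperature in between.

Try the parent alone at several settings around 20°C, a starting value with little evidence behind it. Adopt the one where the reporter first starts to dissolve. Then extract all six lines in 1% Triton for exactly 10 minutes in a block at that setting, with at least three independent cultures each. Spin, blot equal shares of pellet and supernatant, and divide the background-subtracted pellet signal by the soluble signal. Test each knockout against the parent by Welch's t-test, allowing for five comparisons. Keep 4°C and 37°C as checks, along with cytosolic GFP, which should always dissolve.

Send the lines with the largest reproducible drops. Their lipids may still prove normal, since reduced acylation or changed anchoring proteins can cause the same shift.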